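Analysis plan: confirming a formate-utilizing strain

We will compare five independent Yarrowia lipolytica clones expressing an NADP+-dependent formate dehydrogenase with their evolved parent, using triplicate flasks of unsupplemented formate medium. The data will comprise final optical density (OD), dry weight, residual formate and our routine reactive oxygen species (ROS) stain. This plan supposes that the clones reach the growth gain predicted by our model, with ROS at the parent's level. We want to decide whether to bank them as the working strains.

Rationale. An ordinary growth comparison can undervalue this kind of construct. In one evolved lineage at low density on 300 mM formate, oxidative stress suppresses the gain, and antioxidant protection reveals it. That concern applies when an active enzyme fails to deliver. Under our premise, the predicted gain is already present and ROS is not elevated, so the standard comparison is sufficient and needs no antioxidant arm.

Step 1. We will subtract medium blanks from the OD readings, diluting samples into the instrument's linear range. The same endpoint rule will apply to every flask.

Step 2. We will average the three flasks for each clone and divide by the parent's mean. Independent clones will be the units for judging the construct, while flasks will describe culture-to-culture scatter.

Step 3. We will report all five ratios and their mean, with an interval that includes uncertainty in the parent's value, beside the model's prediction.

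Step 4. We will document ROS from our own cultures, because findings on whether increased NADPH raises or lowers it differ among laboratories. Cells will receive 20 µM dichlorofluorescin diacetate for 30 minutes. Fluorescence at 485 nm excitation and 535 nm emission will be divided by OD and expressed relative to the parent. We will draw no mechanistic conclusion from this signal.

Step 5. We will calculate yield as dry weight formed divided by formate consumed, taking consumption as the amount supplied minus the amount remaining. This will express performance in units useful for later process work.

Step 6. With the predicted advantage exceeding replicate scatter and ROS unchanged, we will accept the construct on the ordinary growth test and bank the clones without adding protective genes.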